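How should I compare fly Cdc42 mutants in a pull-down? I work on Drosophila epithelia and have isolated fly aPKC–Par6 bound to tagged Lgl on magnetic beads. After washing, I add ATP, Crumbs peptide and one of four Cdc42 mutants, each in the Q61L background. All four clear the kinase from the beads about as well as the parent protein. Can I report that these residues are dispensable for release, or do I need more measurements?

Data like these arise when isolation changes the state of the kinase. In cells, aPKC probably stalls on Lgl holding ADP from its first phosphorylation, and Cdc42 and Crumbs appear to help that ADP leave. After isolation, most complexes behave as though the pocket is vacant. ATP can then drive release of most of the kinase within minutes, however poor your mutant is. You cannot call the residues dispensable until you have restored the ADP-bound state.

1. Soak the washed beads in 10 µM ADP, 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, and cool to 16 °C. A 10–15 minute soak with the ADP left in is a starting suggestion.
2. Test ATP alone on soaked and unsoaked beads. Soaking should strongly suppress release, and the parent Cdc42 plus peptide should bring it back. If an early plunge remains, soak longer or titrate ADP upward.
3. For each mutant, remove a zero sample. Add 1.4 µM Cdc42, 100 µM GTPγS and 100 µM peptide, with 100 µM ATP straight afterward. Avoid a long, warm regulator preincubation, which can cost about half the complex.
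4. Hold at 16 °C and collect at 2.5, 5, 10 and 15 minutes. Separate the beads immediately, wash once in Tris-buffered saline with 0.1% Tween-20, and add loading buffer.
5. Divide kinase by Lgl signal, normalize to zero time, and fit F(t) = P + (1 − P)exp(−kt), where P is the unreleased plateau. Compare k(1 − P), or early slopes for slow curves, against ATP alone.
6. Include regulators without ATP and each regulator singly with ATP. AMP-PNP cannot replace ATP, because nucleotide-driven release needs phosphorylation. If the mutants still match, lower the peptide, which may be saturating.

The supporting kinetics are limited, ADP occupancy is inferred, and mutant ranking is untested. Step 2 tells you whether the approach holds for your fly preparation.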